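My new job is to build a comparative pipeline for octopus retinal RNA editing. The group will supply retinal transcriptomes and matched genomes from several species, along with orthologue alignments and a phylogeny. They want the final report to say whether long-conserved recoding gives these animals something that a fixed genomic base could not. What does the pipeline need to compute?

Above all, I must keep sites whatever their ancestral amino acid. An ancestral G means G once worked, and discarding those sites as mere repairs can hide adaptation.

Next I'll compare how often ancient recoding sites and synonymous edited sites become G. The direction differs between labs, so I'll vary the species panel and the ancestral editing rule one at a time.

My first-pass null is that each site just prefers A or G. For each ancestor-to-descendant path, I'll do the following.

1. I'll call ancestral editing without that descendant, because a change to G wipes out the evidence. Two or more species off the path must show editing, including one descended from the ancestor.
2. I'll count nonsynonymous and synonymous ancestral sites edited above 10% (N, S) and below 5% (Nw, Sw).
3. Assuming weak sites prefer A and stronger unwanted editing is removed at least as efficiently, at most NA = S × Nw/Sw prefer A. At least NG = N − NA then prefer G.
4. I'll measure nonsynonymous and synonymous A-to-G rates, RN and RS, at similarly conserved unedited adenosines in edited genes. Local constraint might slow substitution, so I'll do this both within and beyond 200 bases of recoding sites.
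5. I'll expect NA × RN + NG × RS substitutions, a minimum only if those rates apply at edited positions and G-preferring sites change at least at RS.
6. I'll simulate a million null totals, including error in counts and rates. P is the fraction at or below my observed count.

Octopus retina needs its own checks across trees, cutoffs and backgrounds. If a deficit survives all my variations, I'll report support for useful editability among shared, strong sites as a group, with no verdict on individual, weak or species-specific sites. If it disappears or flips, I'll report which choice did that and withhold any adaptive fraction.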